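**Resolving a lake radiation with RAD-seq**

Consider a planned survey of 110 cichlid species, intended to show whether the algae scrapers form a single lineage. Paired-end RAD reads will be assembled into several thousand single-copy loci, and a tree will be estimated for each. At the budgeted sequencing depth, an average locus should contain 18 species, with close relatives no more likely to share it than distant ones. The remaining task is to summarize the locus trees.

The choice of summary method depends on how much each locus lacks and where the gaps lie. These loci omit about 84% of the cichlids, without regard to clade.

For fuller data, hybrid weighted ASTRAL would be appropriate. Simulation places it ahead of unweighted ASTRAL-III when one to three fifths of species are randomly absent, but behind once four fifths are gone. Why this happens is unresolved. ASTRAL-III, in turn, can be badly wrong on the very sparsest real data, mostly through searching too few good splits.

At around four fifths missing or more, therefore, estimate three trees, one each from Asteroid, unweighted ASTER and ASTRAL-III. Use the locus trees as first estimated, because later annotation in IQ-TREE can turn polytomies into spurious branches. A unanimous result can be reported directly. Where the programs differ, enlarge ASTRAL-III's search with the splits from Asteroid, run it again, and prefer the new tree if its quartet score is higher. If the methods still disagree about grouping the algae scrapers, report their monophyly as unresolved.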